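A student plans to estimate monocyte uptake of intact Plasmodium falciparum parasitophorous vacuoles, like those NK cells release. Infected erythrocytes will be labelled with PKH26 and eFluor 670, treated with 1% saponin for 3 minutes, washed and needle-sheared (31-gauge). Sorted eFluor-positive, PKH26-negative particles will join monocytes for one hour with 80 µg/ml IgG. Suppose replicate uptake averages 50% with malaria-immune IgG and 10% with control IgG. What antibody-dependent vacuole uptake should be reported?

Subtracting the control gives 40 percentage points of antibody-dependent uptake, a fivefold increase. To call this uptake of intact vacuoles, however, the particles must present the same surface as vacuoles released by NK cells.

That is unlikely here. Saponin permeabilizes the vacuolar membrane as well as the erythrocyte membrane, and roughly 0.1% is routinely used to free parasites from both. At 1%, followed by shearing, the preparation will probably consist largely of parasites with perforated or missing vacuolar membranes. The sort cannot exclude these, because eFluor 670 labels proteins and the absence of PKH26 indicates only loss of the labelled membrane.

Immune IgG can then bind parasite surface antigens that an intact vacuole would conceal. Control IgG lacks those specificities, so subtraction does not remove this contribution.

The student should report 40 percentage points for saponin-released parasite particles only. Uptake of intact vacuoles remains unmeasured, and requires NK-released or detergent-free vacuoles shown to exclude antibody against an enclosed antigen.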